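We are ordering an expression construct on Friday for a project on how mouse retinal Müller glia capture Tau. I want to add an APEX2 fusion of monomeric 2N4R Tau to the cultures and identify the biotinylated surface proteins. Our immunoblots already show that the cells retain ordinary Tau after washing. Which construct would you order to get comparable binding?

Most people would attach APEX2 to the N-terminus to keep it clear of the heparin-binding repeats. Expect that design to bind near background, apparently because the enzyme conceals an N-terminal membrane-binding region. A flexible spacer may not save it.

Order the C-terminal fusion as your working probe, plus the reverse orientation and APEX2 alone. The evidence comes from few conditions, so compare all three on an easy cell line at equimolar doses on either side of 200 nM. Commit your glia once a fusion's signal, minus that of APEX2 alone, increases with concentration.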